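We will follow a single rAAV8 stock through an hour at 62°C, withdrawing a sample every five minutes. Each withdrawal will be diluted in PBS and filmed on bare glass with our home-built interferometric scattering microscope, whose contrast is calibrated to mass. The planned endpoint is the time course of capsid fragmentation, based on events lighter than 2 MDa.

Arriving particles register as positive masses and departing particles as negative masses, while fleeting capsid contacts apparently produce small signals of either sign. Heating promotes sticking, so this background can shrink as damage grows. Neither capsid-free buffer nor time zero can therefore serve for subtraction.

At every time point, we will calculate departures/(arrivals + departures) in mirrored capsid windows. Low-mass spreads tracking this fraction on both sides will be flagged as probable artifact on our instrument. We will test genome-sized peaks with nuclease and fit fragmentation only where sedimentation velocity confirms it.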